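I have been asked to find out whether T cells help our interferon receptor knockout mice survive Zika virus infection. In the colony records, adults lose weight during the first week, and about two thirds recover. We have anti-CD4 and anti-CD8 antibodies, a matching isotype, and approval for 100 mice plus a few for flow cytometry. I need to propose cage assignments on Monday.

My first thought is both antibodies against isotype. But T cells also injure tissue and restrain each other, so mice missing both subsets can outlive mice missing one. Overlapping curves could hide two real effects.

I will therefore run isotype, anti-CD4, anti-CD8, and both concurrently, with 25 mice each. That gives about 80% power for a fall to 20% survival. Detecting a fall to 40% would take 70–80 each.

I will test each depletion against isotype by log-rank at 0.05/3, then compare combined with single depletions, correcting those tests too. The spare mice will show whether depletion reaches the brain and spares the other subset.

Survivors may still recover badly, so I will maintain depletion, weigh daily, and measure tissue virus around day 21, remembering that only survivors contribute. Changed recovery or clearance merits follow-up. I will stop only if all three confidence intervals exclude worthwhile effects.

Evidence for this reversal is narrow, and other models behave differently. Comparing all three outcomes across my four groups will show what ours does.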